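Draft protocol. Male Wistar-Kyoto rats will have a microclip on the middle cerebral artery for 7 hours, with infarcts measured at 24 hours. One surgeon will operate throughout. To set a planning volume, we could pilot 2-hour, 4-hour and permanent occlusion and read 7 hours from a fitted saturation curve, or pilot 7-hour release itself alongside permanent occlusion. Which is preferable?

Comments. Differences in surgical skill would be the usual concern, but a single surgeon covers that.

The first option assumes that never ending an insult is the limiting case of ending it late. Yet ending it is a separate event, whose harms may emerge only after its benefits have vanished. A saturation curve cannot show such a hump, so it could underestimate your infarcts and make later controls look faulty.

Choose the second option. In spontaneously hypertensive rats, an early plateau at the permanent volume can be followed by an overshoot of about 50 percent with 6-hour release. Evidence across laboratories is mixed, and your strain and timing need their own check.

1. Randomize rats to permanent occlusion or 7-hour release, matching anesthesia and feeding.
2. Confirm reflow visually.
3. Measure infarcts indirectly 24 hours after onset, reporting swelling separately.
4. Plan from the 7-hour mean and standard deviation, even if that mean exceeds the permanent one.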